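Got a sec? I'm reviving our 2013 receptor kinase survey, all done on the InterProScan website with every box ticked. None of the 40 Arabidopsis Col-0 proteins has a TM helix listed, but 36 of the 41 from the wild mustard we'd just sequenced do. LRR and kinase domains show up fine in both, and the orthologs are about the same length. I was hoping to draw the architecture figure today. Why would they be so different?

Most likely the Arabidopsis proteins never went through TM prediction. Around 2013, the InterProScan website could silently omit TM calls for sequences identical to a UniProt entry, as Col-0 proteins usually are, whatever you ticked. They probably received precalculated matches that excluded licensed predictors such as TMHMM, so treat those blanks, and any missing signal peptides, as undetermined. Your new mustard sequences would have been analysed from scratch. A real difference is very unlikely, since Arabidopsis LRR receptor kinases are well established membrane proteins.

The other possibility is that the TM rows were lost when the Arabidopsis results were exported or merged. If you still have the raw output, see whether they appear there. Either way, you can draw the figure today:

- Run all 81 proteins together through the DeepTMHMM or Phobius web server. Expect an N-terminal signal peptide and one helix between the LRRs and the kinase.
- Refresh the domain coordinates for all 81 in current InterProScan. If you run it locally, add -dp to disable the lookup.
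- Inspect any that still lack a helix, particularly the five mustard negatives. Align each to its ortholog and look for about 20 hydrophobic residues ahead of the kinase. If they are present, the predictor probably missed them, while a gap suggests a faulty gene model.

Use only the new calls in the figure, as older TMHMM results sometimes count the signal peptide as a second helix.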